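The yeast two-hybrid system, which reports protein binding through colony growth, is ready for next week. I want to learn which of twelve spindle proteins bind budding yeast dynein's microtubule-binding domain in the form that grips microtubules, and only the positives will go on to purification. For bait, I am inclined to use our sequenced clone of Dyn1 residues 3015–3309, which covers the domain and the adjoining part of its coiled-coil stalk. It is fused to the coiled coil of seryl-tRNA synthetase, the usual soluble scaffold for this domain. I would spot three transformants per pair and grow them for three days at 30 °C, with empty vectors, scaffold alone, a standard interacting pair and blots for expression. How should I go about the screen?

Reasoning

A growing colony tells us that bait and prey have switched on a reporter in the nucleus. Self-activation or binding to the synthetase could do that misleadingly, but the empty vectors and scaffold alone cover those possibilities. Absent protein or a failed assay could give false negatives, and the blots and standard pair address those. We can thus reasonably read growth as binding to our bait, which leaves the question of whether the bait is in the gripping form.

Dynein's affinity for microtubules is set by how the two helices of its stalk line up. A slide of about half a heptad switches the domain between the strongly binding alpha register and the weakly binding beta register, changing affinity by roughly tenfold or more. When we fuse both helices to the synthetase's coiled coil, the junctions fix that alignment. The scaffold therefore selects a state as well as keeping the domain soluble, and three or four residues on one side can decide which.

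Knowing that the clone spans 3015–3309 does not establish its state. That depends on how those ends meet the scaffold, and with so much stalk included, the alignment may also relax before reaching the domain. A weakly binding bait would sequence correctly, express well and pass every listed control. Yet it could miss proteins that recognise only the gripping form, and since only positives go forward, we would never recover them. We cannot say that this clone is in the wrong state, but the risk is substantial and bears directly on our question.

We should screen with a bait deliberately fixed in the alpha register, checking the existing junctions and rebuilding with a shorter stalk if they do not secure it. Before spotting, we should confirm by microtubule co-sedimentation that this fusion binds tightly compared with a beta-register version, even if that costs us next week's start. The twelve proteins can then be tested with the proposed replicates and controls.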